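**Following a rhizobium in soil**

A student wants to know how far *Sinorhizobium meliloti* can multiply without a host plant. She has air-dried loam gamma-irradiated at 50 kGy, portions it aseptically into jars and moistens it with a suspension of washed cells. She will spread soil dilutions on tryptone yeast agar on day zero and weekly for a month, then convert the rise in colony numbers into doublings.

She must first establish whose colonies she is counting. Even 50 kGy can leave tolerant bacteria such as *Deinococcus* alive in dry soil. Once wetted, a few survivors can feed on dead biomass and become numerous enough to inflate the count or suppress the rhizobium. How often this happens is poorly known, so each batch needs testing.

Beforehand, she should incubate rewetted samples and plate them at intervals, keeping the plates for at least a week. Any growth calls for autoclaving all the soil, moist and in its final jars, shortly before inoculation, and then retesting.

During the experiment, she should plate identically treated, uninoculated jars at every sampling, including the last, and report the detection limit. She should also identify representatives of each colony type by strain-specific PCR.

Net doublings equal log2(fN/N0), where N is the total count, f is the confirmed rhizobial fraction and N0 is the day-zero rhizobial count, with both counts per gram of dry soil. Blank controls and confirmed colonies justify using the total. With neither check, it is only an upper bound.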